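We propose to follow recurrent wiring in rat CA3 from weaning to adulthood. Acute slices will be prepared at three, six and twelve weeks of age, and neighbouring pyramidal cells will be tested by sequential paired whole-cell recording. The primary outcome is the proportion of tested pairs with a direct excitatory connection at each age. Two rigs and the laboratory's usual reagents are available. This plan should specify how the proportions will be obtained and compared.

A pair enters the data as connected only when a synapse is both present and transmitting during the test. In rat CA3 slices, standard internal solution with ATP and GTP leaves most pyramidal-to-pyramidal connections undetected. Rates fall below 1%, compared with about 4% without the nucleotides. With the usual recipe, our age comparison would rest on a small remnant of the connections, however clean the traces looked.

We will proceed as follows.

1. The primary measurements at every age will use an internal that omits both Mg-ATP and Na2-GTP, with no replacement ions.
2. Recordings will be made at 33–35°C, with the same range of cell separations and the same response criteria throughout.
3. We will test hundreds of pairs per age, since a rate of a few percent gives few connections from smaller samples.
4. Response amplitudes will be followed over each recording to reveal rundown, which nucleotide-free solutions can cause.
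5. For each age, we will divide detected connections by tested pairs and give a confidence interval, with the solution stated. Differences between ages will be described as differences in detected connectivity.
6. Frequent disynaptic inhibition will not be accepted as evidence that excitation is being detected, as it is about equally common with either solution.

Is this sure to work? We can rely on omitting the nucleotides to reveal substantially more connections in juvenile rat CA3. It does not appear to reveal them all, so each proportion will be a lower bound. The remedy is also known mostly from juvenile tissue, so the same yield is not assured at twelve weeks. If the adult rate is unexpectedly low, we will alternate standard and nucleotide-free solution between slices from the same adults, scoring hundreds of pairs per solution blind. A clearly higher rate without nucleotides will indicate masking at that age too.

We will adopt nucleotide-free solution from the first animal and report a lower bound for each age.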